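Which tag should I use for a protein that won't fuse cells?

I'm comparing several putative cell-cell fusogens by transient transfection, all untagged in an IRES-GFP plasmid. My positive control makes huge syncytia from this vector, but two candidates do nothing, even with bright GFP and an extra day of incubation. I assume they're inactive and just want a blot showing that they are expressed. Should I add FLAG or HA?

Before choosing either, remove the IRES-GFP and test both proteins untagged, each alone on its transcript. That cassette can make a weak fusogen look dead. Bright GFP doesn't measure the upstream protein, and your strong control may tolerate what weaker proteins cannot. Adding a tag introduces another possible cause of failure. How often this happens is unknown, so run old and new plasmids together with your positive control and empty vector, tracking transfection in separate GFP wells. If the plain version reproducibly makes syncytia, call the protein fusogenic.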